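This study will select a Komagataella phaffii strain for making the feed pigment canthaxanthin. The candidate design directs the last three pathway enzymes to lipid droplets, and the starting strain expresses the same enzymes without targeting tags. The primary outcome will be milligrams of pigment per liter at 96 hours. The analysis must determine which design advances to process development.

Three enzymes will share the droplet surface, so improvement over the starting strain is an insufficient criterion. In baker's yeast producing prodeoxyviolacein, such combinations can fall below half the best single fusion's yield. Because laboratories report differing outcomes, we will check this in our host. We will build single fusions, starting with the enzyme whose substrate is most hydrophobic, presumably the last. The primary contrast will be the candidate against the best single fusion, grown alongside the starting strain in triplicate with equivalent promoters and copy numbers. The single fusion will advance unless the candidate exceeds it.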